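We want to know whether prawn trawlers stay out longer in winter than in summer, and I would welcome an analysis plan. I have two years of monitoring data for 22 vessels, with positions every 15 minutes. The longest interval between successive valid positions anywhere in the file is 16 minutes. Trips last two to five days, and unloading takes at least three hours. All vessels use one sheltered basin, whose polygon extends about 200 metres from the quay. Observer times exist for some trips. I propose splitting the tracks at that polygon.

Splitting at the polygon is right for these data. It goes wrong when transmitters fall silent around port, because an unrecorded visit joins two trips and a late restart obscures the departure. Your longest interval is 16 minutes and your shortest stop is three hours, so every unloading leaves about a dozen positions or more in the basin. You have no need to infer visits from gaps or landing receipts.

1. Sort positions by vessel and time, remove duplicates, and screen out any that imply more than 14 knots.

2. Label each position as inside or outside the polygon. Plot a sample to confirm that all the berths fall within it.

3. Start a trip midway between the last inside position and the first outside one, and end it midway between the corresponding pair on return. With intervals this short, each crossing is placed within about eight minutes. The 200 metres to the quay adds only a minute or two, which is immaterial over several days.

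4. Drop runs of about four outside positions or fewer, which usually reflect shuffling near the boundary. Set aside trips cut off by the start or end of the file.

5. Compare durations with the observer times, allowing about two reporting intervals, or half an hour. Plot any disagreement before deciding which source is wrong, as handwritten times contain errors too. Look over the longest tracks as a routine check.

6. Assign each trip to a season by its departure date, using definitions fixed in advance, and plot durations by season and vessel.

7. Model log duration with season and year as fixed effects and vessel as a random effect, since trips by one boat are not independent. Exponentiate the season coefficient and its confidence limits to report the ratio of winter to summer trip length.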